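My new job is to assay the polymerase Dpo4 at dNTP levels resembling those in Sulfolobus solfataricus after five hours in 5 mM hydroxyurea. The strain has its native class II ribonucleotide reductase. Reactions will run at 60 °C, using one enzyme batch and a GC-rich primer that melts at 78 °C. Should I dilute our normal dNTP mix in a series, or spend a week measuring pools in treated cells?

Primer melting is the obvious concern, but an 18-degree margin takes care of it. What bothers me is that dilution presumes the direction of the change. Any intermediate reflects both inflow and outflow, and restricting only the outflow tends to raise it.

Here replication is the outflow, and the reductase may keep running despite the drug. Relative to NTPs, dATP, dGTP and dTTP can reach two or three times normal, probably for that reason, while dCTP may halve. No uniform dilution reproduces that imbalance, so I could end up describing Dpo4 under conditions it never meets.

I'll spend the week, particularly as the literature is inconsistent and those figures are rough. I'll filter about 3 × 10¹⁰ treated and untreated cells into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂, measure all eight nucleotides, and record viability and intact cell counts. Dead cells would drag down values per biomass, and ratios to summed NTPs are usable only if that sum tracks intact cells. I'll set each dNTP in my mix separately, from its amount per intact cell and the cell volume.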